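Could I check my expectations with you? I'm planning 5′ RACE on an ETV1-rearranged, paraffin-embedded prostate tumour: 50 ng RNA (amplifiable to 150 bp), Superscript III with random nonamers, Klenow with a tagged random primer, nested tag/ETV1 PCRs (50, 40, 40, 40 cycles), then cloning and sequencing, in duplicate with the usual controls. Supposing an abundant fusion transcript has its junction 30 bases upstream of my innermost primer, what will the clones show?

The main question is whether such short RNA reaches past the junction. Four nested ETV1 primers occupy roughly 80 bases if closely packed, fewer if overlapping. Adding your 30 leaves around 40 bases of a 150-base fragment for the partner, usually enough to map it. An abundant transcript should supply many such templates in 50 ng. The tagged primer lands at random, so endpoints will vary, although all that cycling will favour a few short products, and some clones will be uninformative or nonspecific.

I'd expect the informative clones in both duplicates to show the tag, a few tens of bases of the 5′ partner, the same junction, and 30 bases of ETV1 leading into your primer.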